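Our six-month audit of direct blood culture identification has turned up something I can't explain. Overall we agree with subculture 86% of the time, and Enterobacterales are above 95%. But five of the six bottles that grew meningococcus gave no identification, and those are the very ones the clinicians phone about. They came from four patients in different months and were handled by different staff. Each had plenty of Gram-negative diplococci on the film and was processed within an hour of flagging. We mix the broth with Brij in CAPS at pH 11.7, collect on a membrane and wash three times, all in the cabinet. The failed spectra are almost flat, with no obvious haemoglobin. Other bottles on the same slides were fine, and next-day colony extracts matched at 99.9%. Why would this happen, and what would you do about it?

The likeliest explanation is that your lysis buffer is destroying the meningococci. They are fragile and prone to autolysis, so even two minutes in Brij at pH 11.7 can release their proteins to wash through the membrane, and stronger extraction won't bring them back. That fits full films and flat spectra without haemoglobin, while the good neighbouring spots and colony results argue against the instrument or library. Poor recovery from the membrane comes a distant second.

This may not happen in every lab, so confirm it by splitting a seeded bottle between your usual method and a detergent-free preparation. For the latter, spin 5 mL in a serum separator tube at about 2,000 g for ten minutes, lift the bacteria off the gel, wash once, and do an ethanol/formic acid/acetonitrile extraction. Also pellet a Brij-treated portion without filtering. If that fails too while the detergent-free portion identifies, the buffer is responsible. Use several isolates, with sealed buckets opened in the cabinet, vaccinated staff and a validated inactivation step before spotting. Don't assume the buffer sterilises the filtrate.

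Once verified, send every bottle showing Gram-negative diplococci down the gentler route. Fall back on PCR from the broth, or MALDI on extracted growth from chocolate agar after four to six hours in CO2. Check your audit for Haemophilus and pneumococcus too, as they may be similarly vulnerable, and for Cutibacterium acnes, which can be lost in this buffer despite its thick wall.

Meanwhile, phone these films through immediately as possible meningococcus, so treatment and public health action don't wait for identification.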